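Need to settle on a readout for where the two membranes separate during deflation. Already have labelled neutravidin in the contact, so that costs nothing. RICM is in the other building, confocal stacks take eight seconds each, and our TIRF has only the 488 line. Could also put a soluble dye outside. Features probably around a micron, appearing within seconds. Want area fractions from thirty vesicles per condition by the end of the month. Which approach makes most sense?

Use the labelled neutravidin. Water blisters stretch the bonds and push them aside, leaving dark holes even in contacts that look immobile after photobleaching. Record a single confocal plane, at about two frames per second with 100 to 150 nm pixels, low power and focus lock, starting before deflation. Stacks are too slow, and TIRF only helps if your label excites at 488.

Dark patches strictly mean missing protein, so confirm lifting on about five vesicles with fast xz scans of a membrane label. RICM is your fallback if those are ambiguous. Outside dye could miss sealed pockets.

For area fractions, correct for bleaching and exclude only a thin rim, since crowded bonds give small blisters near the edge. Count pixels below half the initial contact intensity, at a fixed time within about a minute of addition, as bonds may break later. Each chamber gives one first shock, so aim for six chambers of five vesicles per condition, across three preparations, plus a matched-buffer control.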